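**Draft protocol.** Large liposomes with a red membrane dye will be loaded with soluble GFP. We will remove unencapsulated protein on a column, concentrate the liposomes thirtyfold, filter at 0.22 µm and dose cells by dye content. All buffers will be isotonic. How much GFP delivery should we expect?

**Comments.** Osmotic bursting comes to mind first, but your matched buffers take care of that.

Notice, though, that loose contents go through a clean-up, after which you measure only their container. Clean-ups can remove weakly retained material and leave the framework standing. Washing a kinase–substrate complex probably strips out its bound ADP, for example, although the two proteins stay together.

Here GFP could escape at the filter while the dye remains. Delivery would be lower than the dose implies, and you might blame the formulation.

I can't give a figure, or say that your liposomes will leak. However, filtering concentrated baculovirus can severely reduce delivery of the free protein within its envelope, probably by shearing, while nearly preserving gene titre. Filtering only before concentration works there, so test it here:

1. Filter the dilute suspension ahead of the column.
2. Run the column and concentrate aseptically, and culture a sample for contamination.
3. Refilter half, and compare GFP in cells at equal, non-saturating dye doses. Don't rely on stock fluorescence, since escaped GFP still glows.
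4. Omit the late filtration if it lowers delivery.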